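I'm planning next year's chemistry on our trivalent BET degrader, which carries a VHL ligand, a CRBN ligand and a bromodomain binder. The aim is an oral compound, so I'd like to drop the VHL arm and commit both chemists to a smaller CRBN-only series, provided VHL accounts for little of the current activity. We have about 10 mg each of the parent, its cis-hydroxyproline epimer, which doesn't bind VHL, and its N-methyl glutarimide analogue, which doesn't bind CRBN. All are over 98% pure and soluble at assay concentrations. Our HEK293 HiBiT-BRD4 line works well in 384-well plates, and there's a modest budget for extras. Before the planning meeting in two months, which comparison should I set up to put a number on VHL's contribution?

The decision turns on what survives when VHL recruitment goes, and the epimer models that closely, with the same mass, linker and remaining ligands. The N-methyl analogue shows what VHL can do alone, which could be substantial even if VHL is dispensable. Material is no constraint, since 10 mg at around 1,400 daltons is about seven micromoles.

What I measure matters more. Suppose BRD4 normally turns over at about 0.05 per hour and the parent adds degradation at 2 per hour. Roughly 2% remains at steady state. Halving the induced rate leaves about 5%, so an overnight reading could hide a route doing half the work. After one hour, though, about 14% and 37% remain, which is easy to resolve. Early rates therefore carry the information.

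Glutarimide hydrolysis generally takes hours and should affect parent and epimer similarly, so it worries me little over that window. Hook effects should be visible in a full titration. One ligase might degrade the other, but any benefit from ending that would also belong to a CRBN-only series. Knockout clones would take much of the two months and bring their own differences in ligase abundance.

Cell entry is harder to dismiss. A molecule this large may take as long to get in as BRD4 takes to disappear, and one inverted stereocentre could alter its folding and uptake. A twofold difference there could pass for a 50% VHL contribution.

The error could also run the other way, which would be worse for this decision. If VHL supplies half the rate and the epimer reaches twice the intracellular concentration, its CRBN arm could make up the whole loss. The curves would overlap, and I would discard a useful arm. I cannot predict the direction or size of an exposure difference from the structures, so the epimer ratio cannot supply the number.

Can I switch VHL off while leaving the degrader unchanged? Excess free VHL ligand does that in the existing line, without waiting for clones.

I would compare the parent with and without pretreatment with 20 µM VH298, using live-cell time courses across about ten concentrations on three separate days. I would report the shift in potency and the fraction of early degradation rate lost, excluding hooked doses. Incomplete blockade would understate VHL's role, so I would confirm that the pretreatment stops a VHL-only degrader such as MZ1. A CRBN-only degrader should be unaffected. If the parent keeps about 80% of its rate with little potency shift, I would drop the arm. I am fairly confident this will quantify the contribution in these cells.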